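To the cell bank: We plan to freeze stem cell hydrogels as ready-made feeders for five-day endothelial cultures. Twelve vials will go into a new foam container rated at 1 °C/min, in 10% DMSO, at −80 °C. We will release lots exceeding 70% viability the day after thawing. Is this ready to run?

Not quite. Your release test comes well before the work it vouches for, and early signs flatter whenever later steps can fail. In hot conditions, many mosquitoes with malaria cysts in the gut never become infectious.

Your feeders could likewise stain alive, then secrete little, stop growing and begin dying, leaving you to blame the endothelial cells. Overly fast cooling probably causes such damage, and containers with the same rating can differ about threefold in cooling time.

First log a dummy vial of freezing medium, with the other eleven in place, over about four runs. Going from −10 to −40 °C should take roughly 30 minutes. If it is much quicker, add insulation and remeasure. Then compare pilot gels with unfrozen ones at 24 and 96 hours for death, total cells and VEGF secretion.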